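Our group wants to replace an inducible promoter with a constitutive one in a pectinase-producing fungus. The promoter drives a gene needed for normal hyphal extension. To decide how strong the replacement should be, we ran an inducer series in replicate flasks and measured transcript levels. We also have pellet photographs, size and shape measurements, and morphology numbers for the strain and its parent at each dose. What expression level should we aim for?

As expression rises, normal hyphae may return patchily, making pellets rounder but more ragged. Aspect ratio and solidity then fall together. Since an elliptical pellet's morphology number reduces to about (solidity/aspect ratio)^1.5, these changes can cancel, making weak expression seem as good as strong.

Instead, rank doses by their separate gaps from the matched parent in diameter, aspect ratio and percentage of fungal area in pellets. Evidence for patchy regrowth is limited, so inspect edges for outgrowth, damage or tracing errors before penalising low solidity. Target the transcript level at the best dose.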